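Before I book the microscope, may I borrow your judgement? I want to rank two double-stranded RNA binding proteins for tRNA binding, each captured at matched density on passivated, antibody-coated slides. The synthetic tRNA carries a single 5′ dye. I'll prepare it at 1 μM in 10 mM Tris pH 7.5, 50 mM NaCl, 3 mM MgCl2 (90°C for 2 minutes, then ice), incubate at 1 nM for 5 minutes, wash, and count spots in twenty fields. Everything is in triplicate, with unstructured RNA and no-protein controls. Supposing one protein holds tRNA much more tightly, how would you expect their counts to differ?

At matched protein density, spot counts reflect the fraction of proteins that bind tRNA and retain it through the wash. For illustration, dissociation constants of 2 nM and 100 nM give equilibrium occupancies of about 33% and 1% at 1 nM RNA. Washing usually widens such a gap, because the weaker complex tends to dissociate faster. Saturation would conceal it only if both proteins bound well below 1 nM, which is unlikely for duplex-binding proteins presented with tRNA's short helices.

One concern is heating RNA with magnesium, which promotes backbone cleavage and could leave the 5′ dye on fragments. Changing the ranking would require much of the tRNA to be broken, or the fragments to favour the weaker binder strongly. Here the exposure is only two minutes, the RNA is short, and Tris set to pH 7.5 falls to roughly pH 6 at 90°C, slowing cleavage considerably. Most molecules should remain intact, and both proteins receive the same preparation. Adding magnesium after the heating step would avoid even that modest loss.

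Another concern is that heating and cooling could create multistranded RNA, whose longer duplexes might attract these proteins. However, rapid cooling at 1 μM in modest salt favours folding within each strand. Dimers are encouraged by higher concentrations and slow annealing, so they should be too scarce to overturn a large affinity difference. Any substantial contribution would appear as brighter spots that bleach in multiple steps.

The tighter binder should therefore give clearly more spots per field, plausibly severalfold or more, with the weaker one closer to the no-protein background. Unstructured RNA should give low counts with both. The plan should rank the proteins correctly, although the count ratio will not directly equal their affinity ratio.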